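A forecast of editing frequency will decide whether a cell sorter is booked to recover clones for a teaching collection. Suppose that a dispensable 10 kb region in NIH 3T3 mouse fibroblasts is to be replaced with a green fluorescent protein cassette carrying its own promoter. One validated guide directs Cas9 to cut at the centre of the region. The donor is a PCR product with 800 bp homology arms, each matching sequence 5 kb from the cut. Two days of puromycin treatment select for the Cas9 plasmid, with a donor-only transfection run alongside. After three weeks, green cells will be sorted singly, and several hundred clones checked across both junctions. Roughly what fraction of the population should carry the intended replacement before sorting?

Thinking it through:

Homology arms of 800 bp are ample, but their position matters more here. Repair begins at the broken ends, and each end has 5 kb of sequence that the donor does not match. The cell must resect that far to expose homology, then remove the unmatched tails. Mammalian resection can extend several kilobases, so replacement is possible, but most breaks are rejoined much sooner. Needing this on both sides compounds the penalty. If a well-placed cut gave a few percent replacement, and each side worked a tenth as often, I would get a few hundredths of a percent. Those factors are rough, and the two sides are not fully independent.

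Could selection make up the difference? Puromycin enriches cells that received Cas9, perhaps severalfold, but does not choose their repair pathway. A good guide mostly produces small insertions and deletions that destroy its own target. Extra chromosome copies in 3T3 cells offer a few more chances, nowhere near a hundredfold gain.

Sorting helps only if green usually means correct. Three weeks should dilute away most free donor, but a cassette with its own promoter can shine wherever it integrates. Linear DNA can insert randomly or be captured at the Cas9 cut with the 10 kb still present. The donor-only control misses that second route, so extra green cells with Cas9 could be mistaken for replacement. If 3 percent stay green and 0.01 percent are correct, 300 clones would yield about one, with a better than one in three chance of none. Checking both junctions would reject the impostors without making true clones any commoner.

My forecast is roughly 0.01 percent, uncertain by tenfold either way, and I am fairly confident it is well under 1 percent. I would not book the sorter for this design, given the risk of recovering nothing. Use two guides cutting just inside the homology arms, with neither target in the donor, and book once pooled junction PCR shows replacement.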